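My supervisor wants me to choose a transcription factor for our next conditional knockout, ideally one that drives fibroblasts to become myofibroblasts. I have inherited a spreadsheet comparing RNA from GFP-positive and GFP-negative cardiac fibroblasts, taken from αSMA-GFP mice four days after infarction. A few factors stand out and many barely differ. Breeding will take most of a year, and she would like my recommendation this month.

The usual move is to pick the largest fold change, but that assumes the GFP-negative cells lack αSMA. At this stage, roughly 80% of αSMA-positive cells show no GFP, despite the green fraction being close to 90% genuine. A real driver could look flat because both tubes contain myofibroblasts. My top hits might simply describe the minority that turns green first.

The evidence behind those proportions is thin, so I will check our mice. I need day 4 fibroblasts stained for both GFP and αSMA, with injured nontransgenic, uninjured and fluorescence-minus-one controls processed alike. The deciding number is the share of GFP-negative fibroblasts containing the protein.

If it is above about a tenth, I will request a new sort using αSMA antibody on fixed cells, keeping green cells out of the negative group and piloting RNA recovery. A validated day 10 harvest should give over 90% agreement each way, but an initiating factor might have subsided by then. I will tell her the shortlist is provisional and that breeding should wait for the protein-based comparison.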